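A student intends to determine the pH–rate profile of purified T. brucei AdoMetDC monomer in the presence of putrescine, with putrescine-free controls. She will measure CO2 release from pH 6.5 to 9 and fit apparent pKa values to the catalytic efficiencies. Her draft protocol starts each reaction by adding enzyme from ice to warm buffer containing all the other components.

**1. Why might the draft give misleading pKa values?**

The enzyme reportedly reaches full activity with putrescine after preincubation at 37°C, whereas basal activity does not shift. Immediate assays risk understating the stimulated rates. The shortfall is of unknown size, and if it varies with pH, it will distort the fitted curve.

**2. How should she prepare the enzyme?**

She should incubate 40 µM enzyme in pH 7.2 assay buffer for 2 h at 37°C, with and without 4 mM putrescine. She can then start short reactions by adding an equal volume of substrate in a stronger test buffer, maintaining the putrescine concentration and verifying the final pH. Every point then begins with identically treated enzyme.

**3. Can she assume that this timing suits every pH?**

No, because the recipe describes pH 7.2. At the middle and extremes of her range, she should compare briefly warmed and preincubated enzyme in both arms, well below Km, and confirm linear product formation. Falling basal activity calls for a shorter wait, and no gain with putrescine lets her omit it. Otherwise, she should fit her pKa values to rates measured after the full 2 h.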